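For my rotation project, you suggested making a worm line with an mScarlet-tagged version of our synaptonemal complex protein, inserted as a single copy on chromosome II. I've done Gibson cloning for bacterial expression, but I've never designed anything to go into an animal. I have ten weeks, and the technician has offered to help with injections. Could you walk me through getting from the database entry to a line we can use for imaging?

Use MosSCI at ttTi5605 on chromosome II. In week one, download the gene from WormBase, check the isoform and whether it lies in an operon, and start growing the uncoordinated injection strain EG6699. Keep the introns, native promoter (usually 1 to 2 kb) and 3′ UTR (take about 500 bp downstream). For an operon gene, use the mex-5 promoter.

Add worm-optimised, intron-containing mScarlet with a glycine-serine linker at whichever end tolerates tags in related proteins, moving the stop codon after a C-terminal tag. Remove piRNA sites from the tag to limit germline silencing. In weeks two and three, Gibson-assemble into pCFJ350 and sequence the whole plasmid.

Book the technician now for week four. Inject about 30 young adults with your construct and Mos1 transposase plasmid at 50 ng/µl each, plus fluorescent array markers. Keep them individually at 25°C for seven to ten days, then pick normal movers lacking those markers. By week eight, isolate homozygotes and check both junctions by PCR.

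Freeze two independent lines, look for threads in pachytene nuclei, and check for dead embryos or excess males, which signal disturbed meiosis. Start a cross to the mutant to test rescue, though this may outlast the rotation. If there are no inserts by week six, reinject and try CRISPR tagging of the endogenous gene.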